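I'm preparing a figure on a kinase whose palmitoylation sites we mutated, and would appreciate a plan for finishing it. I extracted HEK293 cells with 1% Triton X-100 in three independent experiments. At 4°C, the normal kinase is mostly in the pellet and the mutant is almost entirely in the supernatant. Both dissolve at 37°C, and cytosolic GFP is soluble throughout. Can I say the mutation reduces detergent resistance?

Yes, go ahead with the blots you have. An extra extraction between 4°C and 37°C is needed when both proteins pellet in the cold and dissolve in the warm, leaving any difference in strength hidden. Your mutant already dissolves in the cold, so the difference is in plain view. Subtract background, calculate pellet/soluble ratios for each experiment, and compare the 4°C values with Welch's t-test. Show the warm samples and GFP as controls. Include microscopy to establish whether the mutant still reaches the membrane, since that affects your explanation.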